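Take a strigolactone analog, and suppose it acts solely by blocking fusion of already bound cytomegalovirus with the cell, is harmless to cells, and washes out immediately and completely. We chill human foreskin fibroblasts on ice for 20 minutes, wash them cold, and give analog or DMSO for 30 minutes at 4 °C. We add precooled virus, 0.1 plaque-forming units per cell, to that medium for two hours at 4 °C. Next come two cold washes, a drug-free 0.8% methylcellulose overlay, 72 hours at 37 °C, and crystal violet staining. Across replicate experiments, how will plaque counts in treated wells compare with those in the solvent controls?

The outcome turns on whether the analog is present when fusion happens. In the cold, your virus binds to the cells but fuses very poorly. The washes then remove unbound virus and, by your assumption, all the analog. Bound virions fuse on warming, when both sets of wells are drug-free.

Some virus might enter during the two cold hours, but this should be a very small fraction. Even that would not necessarily create a difference, because virions held back by the analog remain attached and can enter after washout. To lower counts noticeably, a substantial share would have to enter the controls in the cold while their blocked counterparts were washed off or inactivated. That is unlikely at 4 °C.

Chilling and washing can loosen fibroblasts, and DMSO can affect membranes, but both groups receive the same handling and the analog is harmless. The methylcellulose restricts spread through the medium without preventing bound virus from fusing.

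The stain is a more practical limitation. Crystal violet colours infected and uninfected cells alike, and at 72 hours cytomegalovirus usually gives enlarged cells or small foci, with little clearing. At your inoculum these may be crowded, so expect to count microscopically. Immediate-early antigen staining would make scoring easier, but the difficulty applies equally to both groups.

You should see essentially the same counts in treated and solvent wells, about 100% of control. This procedure tests attachment, so detecting the fusion block would require keeping the analog present during the shift to 37 °C.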